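To follow photosynthesis through a cold spell, botanists flash leaves with intense light and record their fluorescence. In chilled, brightly lit Arabidopsis, flashing more often than hourly can apparently inhibit the plants, possibly by overloading machinery that the cold has slowed. The decline then passes for cold injury.

Microbiologists compare the sugary coatings of bacteria by growing them on the dye Congo red. Ordinary doses can stunt strains with weak envelopes, leaving less material to stain, so a sickly strain looks like a poor producer. In both fields, the means of looking changes the living thing observed.

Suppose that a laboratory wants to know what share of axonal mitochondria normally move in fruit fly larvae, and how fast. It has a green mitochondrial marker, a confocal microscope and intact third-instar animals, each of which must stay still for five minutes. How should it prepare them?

Here too, every subject must undergo something before it can be measured, so any effect will hide inside the baseline. An anaesthetic would correspond to the flash or the dye, and mitochondrial traffic to photosynthesis or growth. A drug response could end up published as normal physiology.

Worms give grounds for suspicion. In C. elegans touch neurons, the paralytic levamisole at 3 mM roughly doubles the share of mitochondria moving, yet their outward speed is about a quarter lower. One drug can thus push two measures in opposite directions, although neither direction can be assumed in flies.

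The laboratory should start with drug-free restraint in a microfluidic chip. Before adopting an anaesthetic, it should compare chip alone, drug alone and both, at constant chip pressure, scoring share and speed separately. If the first two differ and the combination resembles drug alone, the drug is responsible.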